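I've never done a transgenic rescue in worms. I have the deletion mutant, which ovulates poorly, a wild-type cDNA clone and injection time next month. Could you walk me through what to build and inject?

I would express the cDNA from the gene's own promoter on an extrachromosomal array, make the lines in healthy worms and cross them into the mutant, since poor ovulators give few injected progeny.

1. Clone about 2 to 3 kb of upstream sequence, the complete cDNA and the unc-54 3' UTR into a worm vector containing a synthetic intron, which improves expression. Adding SL2::GFP after the cDNA lets you check expression in the sheath and spermatheca. Check WormBase for isoforms and operon membership, and sequence the finished plasmid.
2. Mix 10 ng/µl construct, 2.5 ng/µl myo-2p::mCherry and empty plasmid to 100 ng/µl total. Prepare a control mix without the construct. Spin both for 10 minutes to reduce needle clogging.
3. Inject the distal gonads of 20 to 30 young adults per mix, using N2 or balanced heterozygotes. Practice beforehand, because beginners lose many worms to drying on the pad.
4. Single out red F1s after three or four days at 20°C. Roughly one in ten will transmit. Keep three independent lines.
5. Cross in the deletion and identify homozygotes with PCR primers that cannot amplify the array.
6. Single 15 to 20 L4s per group, transfer daily and count total broods. Compare red mutants with nonred siblings, marker-only mutants and N2, then confirm restored ovulation by DIC microscopy.

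Clear improvement in several lines counts as rescue, even if partial, because arrays are mosaic. If transgenics are sick, lower the construct to 1 to 2 ng/µl. If nothing rescues, try a genomic fragment or fosmid, which supplies missing regulatory elements and isoforms. Some genes need enhancers in their native introns, which a synthetic intron does not replace. If gonadal GFP is missing, you can also try co-injecting a linear cDNA cassette with all the introns as short PCR products (2 to 6 ng/µl each). This may not work for every gene, so recheck the GFP. Arrays work in the sheath and spermatheca but are usually silenced in the germline, so use a single-copy insertion with the native 3' UTR if the gene acts in oocytes.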